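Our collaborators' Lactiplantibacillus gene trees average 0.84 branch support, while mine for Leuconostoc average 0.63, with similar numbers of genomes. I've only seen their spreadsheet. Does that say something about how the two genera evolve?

Not by itself. A difference in methods or sampling is more likely, and I would check these in order:

1. The support measures may differ. FastTree local supports, posterior probabilities and ultrafast bootstraps generally run higher than standard bootstraps. Among closely related bacteria, FastTree's SH-like supports can also run well above IQ-TREE's SH-aLRT on the same 0 to 1 scale, possibly because its simpler model overstates support. If they used FastTree and you used IQ-TREE, that alone might explain the gap. Ask for their program, exact command and how they averaged, including whether zeros were counted or weak branches were collapsed first.
2. Your genomes may be more closely related. Many near-identical strains create unresolvable branches that lower the mean. Compare ANI distributions and dereplicate both sets at the same cutoff, such as 99%.
3. Their loci may be longer or already filtered for signal. Compare trimming, selection rules and parsimony-informative sites per alignment.

The quickest test is to request 20 to 50 randomly chosen alignments with their trees and run them through your pipeline. If their support falls towards 0.63, the method explains most of the gap. Otherwise, compare shared single-copy genes using one genome per species, plotting support against informative sites.

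A gap that survives could reflect more rapid divergences or more within-gene recombination in Leuconostoc. Those need their own evidence, such as branch lengths, concordance factors and PHI tests, because mean support mainly measures how well each alignment resolves its tree.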